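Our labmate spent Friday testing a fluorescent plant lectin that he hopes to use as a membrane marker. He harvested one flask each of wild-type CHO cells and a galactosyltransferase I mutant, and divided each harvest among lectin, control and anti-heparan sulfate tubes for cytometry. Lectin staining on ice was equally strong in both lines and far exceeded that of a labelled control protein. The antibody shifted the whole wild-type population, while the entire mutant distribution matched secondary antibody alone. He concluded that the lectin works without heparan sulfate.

The customary reading is that equal binding to mutant and wild type shows the missing molecule to be dispensable, and its weakness is that it trusts the mutant to lack that molecule. Cells making heparan sulfate can be present in an early-passage stock and overrun it within weeks. When a fraction f binds like wild type, only (1 − f) of the real difference in means survives. Such a culture needs subcloning before it can serve as a control.

Here, however, the antibody tubes came from the same harvest as the lectin tubes. They show a positive wild type and no positive subpopulation in the mutant, so f was effectively zero when binding was measured. The dim control protein also argues against assay background as the source of the matching signals.

His conclusion is sound, and cloning would add nothing to it. He should subtract each line's unstained median, present the corrected values, and state that the lectin binds independently of heparan sulfate under his conditions. The experiment leaves open which other surface molecule it recognises.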